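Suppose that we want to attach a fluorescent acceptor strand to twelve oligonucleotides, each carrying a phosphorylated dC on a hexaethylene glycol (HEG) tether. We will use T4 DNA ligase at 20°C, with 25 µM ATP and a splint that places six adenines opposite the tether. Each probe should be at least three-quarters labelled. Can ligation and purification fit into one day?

The schedule assumes that a flexible link can bridge whatever lies across from it. But a stiff piece can hold two points farther apart than the link reaches, and then extra time buys little.

Adenines stack, and six stacked bases span about 29 Å, whereas HEG typically spans 19 Å. That is probably why this splint would label only a percent or two in six hours, and about a tenth overnight. The day would end with mostly unlabelled probes.

Unpaired bases opposite a tether must fit its reach or loop out, as thymidines probably do. Order the splint with two thymidines, which match HEG and give about 90% in six hours. Use 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Confirm the timing for one probe on a denaturing gel, then plan a morning start and a late afternoon purification.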